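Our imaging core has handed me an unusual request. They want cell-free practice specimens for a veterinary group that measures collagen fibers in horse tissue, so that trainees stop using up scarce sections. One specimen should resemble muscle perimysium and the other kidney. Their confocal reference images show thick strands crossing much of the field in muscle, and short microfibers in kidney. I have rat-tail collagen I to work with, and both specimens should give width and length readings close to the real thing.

What stands out is that I need two very different fiber sizes from one collagen, including bundles far beyond an ordinary gel's. Plain collagen gives the finest mesh, and a 4 °C set is unlikely to get me all the way to perimysium. Crowding with polyethylene glycol (PEG) reaches further and can be tuned by chain size.

I will keep both specimens at 100% fractional volume occupancy. The muscle mimic gets 8 kDa PEG for long, thick bundles. The kidney mimic gets 1000 kDa, because larger PEG produces shorter, thinner fibers, perhaps by making the solution more viscous.

At full occupancy, each needs M / (2.52 × R³) mg/mL, using its own molar mass in g/mol and hydrodynamic radius in nm. For 8 kDa, assuming 2.5 nm, that is near 200 mg/mL. I will add double-strength PEG in PBS to an equal volume of 2.25 mg/mL collagen at pH 7.5, warm it to 37 °C for an hour, and rinse twice.

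This behavior is known from just one laboratory, so I will bracket the doses and trace specimens and horse sections with identical software settings.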